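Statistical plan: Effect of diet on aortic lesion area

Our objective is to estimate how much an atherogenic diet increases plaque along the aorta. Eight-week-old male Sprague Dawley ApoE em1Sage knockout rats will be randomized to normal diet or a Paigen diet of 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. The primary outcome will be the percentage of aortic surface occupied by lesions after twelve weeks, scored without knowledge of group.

Randomization will wait for a survival review. In young males of this line, the proposed diet is lethal within approximately two weeks, so a simple comparison at week twelve could have an empty arm. Since laboratories do not all see the same mortality, the review will rest on our own animals.

1. We will confirm that the objective requires more than mild disease. Normal diet avoids the early deaths without a pilot, but produces only mild aortic root lesions by six months of age.

2. We will retrieve local survival records that match the line, sex, starting age, formulation and study length. Good survival will permit monitored enrollment, and diet-related deaths will exclude the formulation. Records from rats with functional ApoE will not count, because the deaths depend on this lipid-clearing protein being absent or defective.

3. In the absence of such records, three or four knockouts will receive the candidate diet for at least four weeks, in parallel with matched knockouts on normal diet. Staff will record breathing and activity twice daily under approved humane endpoints, without assuming that signs will precede death.

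4. Any death or distress will halt the diet. Animals meeting endpoints will be euthanized, and casualties will undergo necropsy without delay.

5. The first replacements considered will be a Paigen diet with 15% fat or a Western diet lacking cholic acid. The responsible ingredient remains uncertain, so either must pass the same review.

6. A pilot in which all animals remain well will permit enrollment. Monitoring will continue, as infrequent or delayed deaths are still possible.

7. We will report every death and euthanasia by arm and date. Aortas from early casualties will be described separately, because their shorter exposure would distort the week-twelve mean.

Once a diet qualifies, we will randomize the cohort and report the difference in mean lesion coverage from normal-diet controls, with its 95% confidence interval.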